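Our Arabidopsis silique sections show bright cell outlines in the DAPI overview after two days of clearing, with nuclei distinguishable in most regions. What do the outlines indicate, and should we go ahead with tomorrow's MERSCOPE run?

The outlines are almost certainly cell wall autofluorescence, and I would go ahead tomorrow. Clearing removes protein and lipid but leaves the walls, whose lignin and other phenolics fluoresce under the violet light used for DAPI. In siliques, expect this especially in the vasculature, valve margins, inner valve layer and older seed coats. It doesn't mean clearing has failed, and extra days are unlikely to remove it. Hold the slides at 37 °C in clearing buffer without enzyme, and judge readiness by fluorescence even if the tissue is still visible by eye.

Distinguishable nuclei in most regions are what you need from the overview. Transcripts are read at longer wavelengths, where walls are usually dimmer, so bright outlines in DAPI alone don't predict poor counts. If you have a suitable microscope, check a section in the orange and far-red channels today, and again tomorrow at the same settings. Thin outlines around dark interiors are fine. Broad glow across the cells you care about would justify about three hours in the photobleacher, done before the final DAPI/PolyT stain or followed by restaining.

Before loading, check that the gel is flat and attached, wash out the clearing solution thoroughly, and confirm that there is PolyT signal in your target tissues. Draw imaging regions around the areas with the clearest nuclei. Some cells will lack one simply because the section missed it. I would postpone only if the gel is lifting over the tissue, or if both nuclei and PolyT are undetectable in the structures you need. In that case, restain or switch slides before thawing a cartridge.

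Afterward, overlay the decoded transcripts and blank barcodes on the image. Known markers should fall in the expected tissues, while blanks piling up along walls or seed coats flag areas to mask. Check segmentation too, since a nuclear model can mistake bright walls for nuclei. Keep the raw DAPI images, because those same outlines can make useful cell boundaries for a Cellpose model trained on a few hand-corrected fields.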